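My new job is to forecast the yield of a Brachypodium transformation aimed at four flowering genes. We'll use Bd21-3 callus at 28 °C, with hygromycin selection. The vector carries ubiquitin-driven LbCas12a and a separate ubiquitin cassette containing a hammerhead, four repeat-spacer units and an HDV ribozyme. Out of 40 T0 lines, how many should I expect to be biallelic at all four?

I'm tempted to say nearly all, but I'd be adding up the virtues of individual parts: plenty of expression, plus an enzyme that handles its own processing. Forecasts made that way can overshoot, because they never test how the parts perform together.

The closest guide I have is rice, where this layout can give only a minority of fully biallelic plants despite the strong promoter and Cas12a's processing ability. The cause is unresolved and reports differ between labs. With another grass and culture cooler than the 32 °C used for rice, I can't supply a firm number. I should allow for fewer than 20, perhaps far fewer, or I may promise plants we never get.

I'll propose a second vector that retains the dedicated Pol II cassette but carries four tandem hammerhead-crRNA-HDV units. That pairing approaches complete biallelic editing in rice, where neither feature is sufficient alone. To learn whether Brachypodium behaves likewise, we'll raise at least 30 independent lines per vector at 28 °C, with the same spacers, and sequence every target. My forecast will be the observed share of lines biallelic at all four.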